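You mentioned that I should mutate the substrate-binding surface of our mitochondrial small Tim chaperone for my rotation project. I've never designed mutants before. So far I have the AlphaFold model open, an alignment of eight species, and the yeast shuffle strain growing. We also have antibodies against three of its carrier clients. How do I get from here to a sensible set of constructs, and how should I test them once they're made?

I'd make about six to eight mutants that put charge into the hydrophobic binding surface, then look for ones that assemble normally but lose their clients. Assuming this is Tim9 or Tim10, that surface is the cleft between the inner and outer helices. View it in the hexamer, since a monomer model makes subunit contacts look exposed. Look up which cleft residues are already mapped first.

Choose four or five positions that stay hydrophobic across your alignment and point into the cleft. Avoid the four conserved cysteines, intersubunit salt bridges and the Mia40 recognition residues near the first cysteine. Change each to lysine or glutamate, since single alanines often do little to a broad binding surface. Add two double mutants and one control substitution on the polar exterior. Use a centromeric plasmid with the native promoter, leave the protein untagged if you have an antibody, and sequence every insert.

Transform these alongside wild type and empty vector, then select on 1 g/l 5-FOA, assuming your covering plasmid carries URA3. Empty vector should give no growth. Spot tenfold dilutions of two or three surviving clones each on glucose and glycerol at 25, 30 and 37°C. Freeze stocks before the shuffle, because sick strains acquire suppressors.

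Next, blot mitochondria for the chaperone, its partner and your three carriers, with a matrix protein such as Hsp60 as a control, and check the roughly 70 kDa hexamer by blue native PAGE. You want normal hexamer with reduced carriers. Confirm your best two by importing radiolabelled ADP/ATP carrier into isolated mitochondria and crosslinking it to the chaperone, since carrier levels alone don't demonstrate a binding defect.

Judge each carrier separately, because a charged cleft may still hold clients with a complementary charge in their transmembrane segments. That can happen with the tail-anchor chaperone TRC40, though it may not apply to small Tims. If one carrier still binds while the others are lost, inspect its segments and try the opposite charge at the same positions before concluding that it binds outside the cleft.

If everything grows normally, combine substitutions. If a mutant is lethal, try alanine there, or study it after shutting off a GAL-driven wild-type copy. Start making that strain now, as your most informative mutants may well be dead.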